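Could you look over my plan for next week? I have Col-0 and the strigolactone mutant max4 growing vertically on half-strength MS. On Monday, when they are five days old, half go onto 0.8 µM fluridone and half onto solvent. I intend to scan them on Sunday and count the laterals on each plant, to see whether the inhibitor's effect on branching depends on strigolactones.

On Monday, dot the plate at every root tip, then scan each day. Make your main count on Thursday or Friday, recording laterals and lengths above and below the dot separately. Within each genotype, compare each stretch with its solvent counterpart. Expect more laterals above, probably from a passing auxin surge, and far fewer below. Sunday's totals could cancel these out and make both genotypes look unresponsive, while counting only below would lose the stimulation. If max4 shows both shifts as Col-0 does, strigolactone loss is unlikely to be the main cause.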